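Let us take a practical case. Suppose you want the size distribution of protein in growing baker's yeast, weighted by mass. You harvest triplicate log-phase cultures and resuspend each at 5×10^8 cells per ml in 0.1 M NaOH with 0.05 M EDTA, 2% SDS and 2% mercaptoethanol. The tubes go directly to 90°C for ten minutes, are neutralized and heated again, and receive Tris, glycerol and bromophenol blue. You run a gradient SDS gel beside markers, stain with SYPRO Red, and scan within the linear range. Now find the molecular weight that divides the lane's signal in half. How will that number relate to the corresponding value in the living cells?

We would expect the number to be close to the value in the living cells. SYPRO Red reports largely on the SDS coating each polypeptide, so its signal is roughly proportional to protein mass. If we subtract background, integrate along the lane and convert the halfway position using the markers, we obtain the mass-weighted median chain size. Because the gel is denaturing and reducing, this describes individual polypeptides rather than assembled complexes.

What could undo this is the ten minutes in hot alkali. If many chains were cut, their mass would move down the gel and we would underestimate the median. Long chains would suffer most, since they offer more bonds to break. To matter, however, cleavage would have to affect a sizeable share of the protein, because a few per cent of broken chains would barely move the midpoint.

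We should therefore ask how alkaline the mixture really is. On its own, 0.1 M NaOH has a pH near 13, but 2% mercaptoethanol is roughly 0.28 M thiol, with a pKa near 9.6. It outnumbers the hydroxide almost threefold and buffers the solution to roughly pH 9 to 9.5, with the EDTA and cells able to take up further base. Free hydroxide is thus thousands of times lower than the recipe suggests. Ten minutes at 90°C under these conditions should break very few peptide bonds. Some deamidation may occur, but that adds only about one dalton per site. Meanwhile, immediate heating in SDS quickly inactivates the yeast's own proteases.

The straightforward reading holds. We can take the molecular weight that halves the lane's signal as a good estimate of the mass-weighted median polypeptide size in the growing cells, within the ordinary accuracy of gel calibration and staining, and use the three cultures to report its variability.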